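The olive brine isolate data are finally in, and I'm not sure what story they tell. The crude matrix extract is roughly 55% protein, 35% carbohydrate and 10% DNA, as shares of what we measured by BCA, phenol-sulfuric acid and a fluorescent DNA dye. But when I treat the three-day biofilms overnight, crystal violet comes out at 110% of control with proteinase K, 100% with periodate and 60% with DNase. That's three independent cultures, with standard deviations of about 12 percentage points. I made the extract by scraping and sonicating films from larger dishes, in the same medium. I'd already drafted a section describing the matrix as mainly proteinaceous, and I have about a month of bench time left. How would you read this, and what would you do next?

I'd read this as a protein-rich extract from a biofilm in which DNA contributes to cohesion and may be the scaffold. Those findings are compatible, because a minor component can do much of the holding together. The 40% loss with DNase is probably real, though it rests on three cultures, while 110% and 100% are indistinguishable from no change in staining.

I would soften the draft. Scraping and sonication can break cells, inflating both protein and DNA, and medium peptides also react in BCA. For now you could write, "Protein was the most abundant measured component of the crude extract, whereas only DNase reduced crystal violet staining, suggesting a structural role for extracellular DNA." The negative treatments don't exclude the other components, since proteins can be shielded or protease resistant, and some polysaccharides resist periodate. Even when they work, both reagents can leave staining level or raise it, possibly because a loosened film stays attached and takes up more dye.

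Spend the first two weeks securing the DNase result with three more independent cultures. Use 100 µg/mL with magnesium and calcium on rinsed films, alongside buffer and heat-inactivated controls. On the same plates, follow DNase with proteinase K or periodate, rinsing between them. Extra loss compared with DNase followed by buffer would suggest that DNA shields or works with another component. Confirm that the proteinase K digests casein in your treatment conditions, and use fresh periodate at about 10 mM in the dark. Run each alone against its complete buffer too. Photograph wells before dissolving the dye and count attached cells in parallel wells, to catch spreading or loss that absorbance hides.

In week three, repeat the extraction on rinsed films, comparing sonication with a gentler method such as 1.5 M NaCl. Filter and dialyze the extracts, include a medium blank, and check lysis with a cytoplasmic marker such as glucose-6-phosphate dehydrogenase against a fully lysed sample. If protein and marker fall together, cell contents inflated your 55%. Extract density-matched planktonic cells alongside, since a similar protein yield hints at ordinary cell-surface material. If the protein share holds with little lysis and the films yield more, you can call the matrix protein rich. Treat one dish with DNase too, since dish and microplate films may differ.

Keep the last week for repeats and, if possible, imaging with an extracellular DNA stain such as TOTO-1 before and after DNase. If time runs short, prioritize the DNase controls and the lysis check.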